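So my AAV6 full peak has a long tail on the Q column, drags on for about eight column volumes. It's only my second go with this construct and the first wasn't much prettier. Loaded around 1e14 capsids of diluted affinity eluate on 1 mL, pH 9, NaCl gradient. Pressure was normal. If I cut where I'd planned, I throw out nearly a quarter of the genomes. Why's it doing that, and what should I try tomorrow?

My best bet is that some of your full capsids are binding too tightly, through surface heterogeneity or secondary interactions with the column. Next is aggregation, since AAV6 can clump while sitting in low salt. Overloading comes third: 1e14 capsids per mL is usually within capacity, but can cost resolution.

Tomorrow, load a fifth as much, diluted just before loading, with 2 mM MgCl2 and 0.001% poloxamer 188 in the sample and both buffers. Keep the gradient the same, finish with a 1 M NaCl strip, and collect into enough Tris at pH 7.5 to bring fractions to pH 8 or below. If the peak sharpens, repeat at full load. A returning tail means you should split the batch. If it still tails at low load, compare 5 and 10 mM MgCl2 in both buffers. With AAV8, 10 mM resolves a late peak of capsids that expose the negatively charged VP1 N terminus and may transduce less well, though AAV6 may differ. Also try pH 8.5 to weaken binding, checking the flowthrough for genomes after either change.

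Before that, check today's tail if you kept it. Aggregates by DLS or SEC call for a shorter hold and the highest loading salt that still permits binding. Glance at the conductivity trace too, because a sluggish response to the strip suggests excess mixing volume.

You may not need to discard that quarter at all. If the tail is monomeric and matches the main peak for fullness and transduction per genome, pool it, or collect it compactly with a salt step once the empties are off.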